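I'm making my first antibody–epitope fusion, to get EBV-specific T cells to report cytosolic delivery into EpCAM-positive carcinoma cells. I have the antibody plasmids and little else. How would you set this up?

I'd fuse an HLA-A2-restricted EBV epitope to the heavy-chain C-terminus and measure T cell interferon-gamma. The main challenge is proving that the signal comes from the cytosol, since peptide released outside the cell can load HLA directly.

1. Secure the T cells first, as they take longest. BMLF1 280–288 is a dependable epitope. Buy a specific line, or expand PBMCs from an HLA-A*02:01-positive, EBV-positive donor with 1 µg/mL peptide for 10 to 14 days, adding 20 to 50 IU/mL IL-2 from day three. Screen several donors by tetramer and freeze aliquots.

2. Choose targets carrying both EpCAM and HLA-A2, such as HCT116 or MCF-7, and confirm both by flow.

3. Add the epitope after a short linker, with about 15 native residues upstream and 13 to 16 downstream. Don't end at the epitope, or even the intact fusion may load surface HLA and mimic delivery. A tail blocks this, but one under about seven residues may be processed poorly. The best length may vary by epitope, so try two or three. Make the same fusion on an irrelevant antibody. Antibodies alone escape endosomes poorly, so if you're testing an escape domain, include active and inactive versions.

4. Express in Expi293 cells, starting with 30 to 50 mL, and purify by protein A and size exclusion. Check intact mass, endotoxin and EpCAM binding.

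5. Treat 20,000 targets per well overnight with 0.1 nM to 1 µM fusion. Wash, add 20,000 to 50,000 T cells and run an ELISA after 18 to 24 hours. Include untreated targets, parental antibody, T cells with fusion alone and a peptide titration.

6. Confirm the route with EpCAM and TAP1 knockouts. Both should lose the fusion response while still presenting pulsed peptide. Signal from targets fixed before treatment suggests free peptide, extracellular cleavage or direct loading of the fusion. Keep the strongest construct that passes these checks.

If you see nothing, electroporate the fusion into the targets. A response then points to poor delivery, while continued silence suggests redesigning the flanks. If BMLF1 responders are scarce, BRLF1 109–117 is a good alternative.

Run the peptide titration while you're cloning, so you know the assay's sensitivity before spending protein on it.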